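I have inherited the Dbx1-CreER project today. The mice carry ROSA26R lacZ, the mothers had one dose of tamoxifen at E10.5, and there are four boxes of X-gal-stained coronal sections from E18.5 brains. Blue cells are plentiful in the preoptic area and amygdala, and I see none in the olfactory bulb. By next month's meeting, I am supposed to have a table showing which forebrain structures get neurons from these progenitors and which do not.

The stained structures can go into my table as receiving cells. The bulb is harder. A neuron turns blue only if its ancestor recombined and the reporter is still expressed, so an empty bulb could reflect either failure.

Recombination deserves my attention first. Given a suitable driver, ROSA26R labels most adult forebrain neurons, and the bulb stains well. Was our CreER active before the progenitors made bulb neurons? One dose marks cells roughly 12 to 48 hours later, so I should compare E8.5, E9.5, E10.5 and E11.5 pulses. A single day can matter greatly. I also need to see whether the driver retains a neomycin cassette, and remove it if so, since it can weaken labeling.

Then there is the reporter, on which labs disagree. It seems to miss some neurons in Fgf8-CreER and Fgf17-CreER lineages, even at E18.5, and nobody knows why. That evidence is qualitative and may not apply to Dbx1, so I must test it and cannot use it to correct counts.

Since my table claims absences, I will breed the driver separately to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ. Tau reports neurons but misses progenitors, so I need both. I will compare them at E18.5 with identical tamoxifen treatment and section levels. Bulb label appearing only with Tau would point to a ROSA26R false negative.

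I will raise some Tau animals to about six weeks and co-stain for subtypes. Dividing double-positive cells by reporter-positive cells tells me what the lineage consists of. Dividing by marker-positive cells tells me its labeled share of a subtype, which could be large for a rare one despite sparse staining. The best-labeled subtypes put a rough floor under recombination efficiency. Any surprising label gets no-tamoxifen controls and Cre in situ hybridization.

For now, my bulb entry reads, "No contribution was detected with Dbx1-CreER, E10.5 tamoxifen and ROSA26R."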